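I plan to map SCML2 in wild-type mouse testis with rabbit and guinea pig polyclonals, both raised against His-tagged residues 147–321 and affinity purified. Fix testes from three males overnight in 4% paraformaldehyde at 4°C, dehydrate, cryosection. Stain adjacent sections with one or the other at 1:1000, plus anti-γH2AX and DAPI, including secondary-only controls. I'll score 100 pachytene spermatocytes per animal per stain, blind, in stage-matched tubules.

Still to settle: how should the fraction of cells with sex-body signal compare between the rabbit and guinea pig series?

Both antibodies were raised against the same 175 residues, and each should recognise several epitopes there, so fixation is unlikely to hide the protein from one while leaving it visible to the other. Adjacent sections share the animal and processing. SCML2 accumulates on the sex body as pachytene proceeds, so the positive fraction will depend on substage, but matching tubules takes care of that. γH2AX locates the sex body independently in both series.

Could binding to a related Polycomb protein, or general stickiness, upset the comparison? It would have to create or obscure a discrete signal over the γH2AX domain in many cells, and do so more with one antibody than the other. Affinity purification and a 1:1000 dilution make that unlikely. Ordinary background in testis tends to be diffuse, interstitial or acrosomal, and is readily distinguished from a sex body, while the secondary-only sections cover the detection reagents. The shared immunogen means that agreement is not formal proof of specificity, but any shared cross-reactivity would affect both series and gives no reason to expect different fractions.

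Brightness may differ because equal dilutions do not mean equal titres and the secondaries differ. This should mostly affect borderline cells in early pachytene. Score a cell as positive when signal over the γH2AX domain clearly exceeds that in the surrounding nucleoplasm, and compare the two series within each male. With 100 cells per stain and a positive fraction of, say, 80–90%, counting error is roughly 3–4 percentage points per estimate, so gaps of up to about 10 points in one animal are unremarkable.

The rabbit and guinea pig series should give about the same fraction, with sex-body signal in most mid-to-late pachytene cells and weaker or less frequent signal in the earliest ones.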